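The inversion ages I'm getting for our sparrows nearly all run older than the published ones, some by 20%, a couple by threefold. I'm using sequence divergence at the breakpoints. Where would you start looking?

I'd start with calibration, since a nearly universal shift suggests a shared assumption. Run one published dataset through your pipeline, then check:

1. Do the mutation rate, generation time and use of d/(2μ) match? Mismatches scale every age equally and could explain the 20%.
2. Did they subtract ancestral diversity? Raw divergence includes variation predating the inversion, inflating young ages most. Try subtracting diversity within the standard arrangement.
3. Did they use inversion interiors? Exchange between arrangements makes those look younger, so your ages could be better. Plot divergence along each inversion.
4. Do the threefold outliers have repeats at their breakpoints? Older paralogues or misalignments inflate divergence, so redo those with nearby single-copy sequence. If you compared copies at the two ends, look for them side by side in the uninverted arrangement, since the inversion may have split an older tandem pair.

Bootstrap your intervals too, as a 20% gap may be within the uncertainty.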